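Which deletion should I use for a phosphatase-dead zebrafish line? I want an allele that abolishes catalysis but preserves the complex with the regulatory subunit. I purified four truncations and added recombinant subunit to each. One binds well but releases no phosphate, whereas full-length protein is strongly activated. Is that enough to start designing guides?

Not yet, because your fish will make both proteins together, and that allele could be active there. A partner can apparently chaperone a new enzyme, so a truncation made alone may bind it later without recovering, even when full length recovers well.

First co-express your candidate with the subunit, gel filter away aggregates, and measure its rate per enzyme with saturating subunit against co-expressed full length. If activity returns, reject the allele. This behaviour has little documentation, and either result still needs confirming in fish.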